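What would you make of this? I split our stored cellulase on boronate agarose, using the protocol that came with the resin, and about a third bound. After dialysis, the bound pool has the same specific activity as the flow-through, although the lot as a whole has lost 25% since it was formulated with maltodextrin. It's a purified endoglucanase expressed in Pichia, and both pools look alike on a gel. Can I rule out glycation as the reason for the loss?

No, you can't rule it out, because the column may not have separated glycated from unglycated enzyme. Pichia usually adds mannose-rich glycans, which can bind boronate themselves, so your bound third may simply be a set of glycoforms. If your enzyme is acidic, a salty loading buffer may also make it stick nonspecifically. Maltodextrin adducts may bind poorly, leaving glycated enzyme in both pools, and a gel would easily miss them.

I'd take it in this order:

1. Compare both pools with the original specific activity, ideally assaying a frozen, unformulated sample alongside. If both are 25% down, the column hasn't resolved the damage. If both have recovered, suspect reversible inhibition, assay interference or inactive protein left on the resin. Include a formulation blank, since maltodextrin contributes to reducing sugar assays.

2. Run unformulated enzyme on the column. This is the quickest test of the separation, and if about a third binds again, your split says little about glycation. Dialyze samples before loading, because free sugars can compete. If this control binds and your protocol uses 250 mM ammonium acetate or added magnesium, retry both samples in 100 mM ammonium acetate alone at the same pH, adding 400 mM sorbitol to elute. Binding through glycans may remain.

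3. Measure glycation directly in stored and unformulated enzyme. I'd request furosine analysis, which reports early lysine glycation without counting native glycans. Peptide mapping by LC-MS/MS is better if you need the sites. Intact mass is ambiguous because mannose and glucose both add 162 Da, and Endo H leaves O-linked mannose behind.

4. Test the cause by holding fresh enzyme at 37 to 40 °C for two to four weeks with maltodextrin, with nonreducing trehalose, and with neither. Match the pH and, for a powder, the water activity, and freeze a starting sample of each. Extra loss with maltodextrin that tracks furosine would be good evidence for glycation.

If glycation is responsible, switch to trehalose, or use a lower dextrose equivalent maltodextrin and store it colder. If there is little glycation, check for aggregation by size exclusion and for clipping on a gel beside the original material. Your two pools could look alike because both are equally damaged.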